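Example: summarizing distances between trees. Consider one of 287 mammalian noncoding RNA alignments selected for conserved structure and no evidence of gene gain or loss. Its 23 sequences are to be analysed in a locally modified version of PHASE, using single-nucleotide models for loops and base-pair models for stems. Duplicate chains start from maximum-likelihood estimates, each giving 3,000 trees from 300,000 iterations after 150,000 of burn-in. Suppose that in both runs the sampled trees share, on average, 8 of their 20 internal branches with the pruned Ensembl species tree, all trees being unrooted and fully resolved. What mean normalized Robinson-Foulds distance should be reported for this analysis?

Each internal branch of an unrooted tree divides the sequences into two sets, called a split. The Robinson-Foulds distance counts the splits found in one tree but not the other, in both directions. A fully resolved tree with n tips has n − 3 internal branches, so 23 sequences give 20 splits per tree and a maximum distance of 40.

A sampled tree sharing 8 splits with the species tree has 12 of its own and lacks 12 of the species tree's, giving a distance of 24. Because distance is linear in the number shared, and the denominator is the same for every tree, the mean number shared can be used directly. The normalized mean is 24/40 = 0.60. Both runs give this value, so pooling their 6,000 trees leaves it unchanged.

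One might wonder whether the software modifications or substitution models contributed to the disagreement. They could influence which trees were sampled, which would matter if the distance were being offered as evidence of a different evolutionary history. Here the quantity requested describes the trees this analysis produced, and it follows from their splits whatever caused them to differ.

The value to report is a **mean normalized Robinson-Foulds distance of 0.60**, meaning that, on average, 60% of a sampled tree's internal branches are absent from the pruned species tree.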